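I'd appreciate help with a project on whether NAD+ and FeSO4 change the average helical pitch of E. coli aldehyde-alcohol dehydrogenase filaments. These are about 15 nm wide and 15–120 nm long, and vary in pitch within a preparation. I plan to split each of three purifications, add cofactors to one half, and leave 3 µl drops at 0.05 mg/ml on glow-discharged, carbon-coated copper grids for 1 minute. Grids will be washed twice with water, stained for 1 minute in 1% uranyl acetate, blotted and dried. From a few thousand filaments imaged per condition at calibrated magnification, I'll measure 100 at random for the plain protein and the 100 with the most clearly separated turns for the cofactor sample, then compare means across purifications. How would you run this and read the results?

Let's draw two identical pitch distributions, as though the cofactors did nothing. From the first we pick 100 filaments at random. From the second we pick the 100 with the most clearly separated turns. Wider spacing makes turns easier to distinguish, so we are largely selecting on pitch itself. Taking the top few percent could shift the mean by up to roughly two standard deviations. Even with a looser link between clarity and pitch, that could rival a real effect, and it would recur in all three purifications.

We might also worry that washing removes cofactors, or that staining and drying distort filaments. Adsorption and rapid fixation by uranyl acetate usually preserve large shape differences, so with matched handling this mainly limits our trust in absolute pitch.

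As planned, we would probably see a longer pitch with cofactors whether or not they act, so we must change the selection. We keep the grid preparation, code the images, apply one eligibility rule to both conditions, such as three measurable turns, and sample randomly from each, recording the fraction excluded. We then compare distributions and the three paired mean differences. A consistent shift under that sampling would support a combined effect of NAD+ and FeSO4 on pitch.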